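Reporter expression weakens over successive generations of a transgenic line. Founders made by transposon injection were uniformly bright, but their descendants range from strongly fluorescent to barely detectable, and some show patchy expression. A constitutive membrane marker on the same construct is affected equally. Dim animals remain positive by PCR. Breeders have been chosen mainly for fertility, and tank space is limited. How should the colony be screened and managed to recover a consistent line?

The likeliest explanation is that the founders carried several insertions, which are now segregating, with some sites prone to silencing. Equal dimming of the membrane marker points to the whole transgene, and patchiness in descendants suggests variegation. PCR only confirms presence, so select breeders on fluorescence first and fertility second.

Outcross four to six of the brightest uniform animals individually to wild type. Score 50 to 100 offspring per cross early, before they need tank space, using the membrane marker at a fixed age and exposure. About half positive with similar brightness suggests one expressing insertion, whereas three quarters or more, or several brightness classes, suggests multiple loci. Copy number qPCR or digital PCR helps distinguish the causes, since dim animals with as many copies as bright ones implicate position effects or silencing.

Keep two or three separate families with uniform expression, accepting moderate brightness if it is stable. Recheck the tissue of interest at maturity, and outcross until two successive generations give consistent 50% transmission. Then retire the dim stocks, freeze sperm if the species allows, and screen every generation against reference images.

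If every family keeps fading, return to founders or early frozen stock, or remake the line with insulators or a targeted insertion. Breeding dim animals to homozygosity rarely cures silencing.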